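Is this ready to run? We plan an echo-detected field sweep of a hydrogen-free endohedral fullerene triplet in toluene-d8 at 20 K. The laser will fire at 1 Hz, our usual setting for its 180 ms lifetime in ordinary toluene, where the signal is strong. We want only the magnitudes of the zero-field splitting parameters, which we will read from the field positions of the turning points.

One setting is borrowed from a different matrix, and when a decay is this slow, small contributions from the matrix count. Deuterating the solvent can make even a hydrogen-free triplet last about a third longer. Carryover between your flashes could therefore rise from about 0.4% to between 1 and 2%.

For that to mislead you, your answer would have to depend on populations or kinetics. Turning points are fixed by the spacing of the spin levels, and a leftover triplet resonates at the same fields as a new one. A slight change in intensity won't move them, so run the sweep at 1 Hz as planned.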